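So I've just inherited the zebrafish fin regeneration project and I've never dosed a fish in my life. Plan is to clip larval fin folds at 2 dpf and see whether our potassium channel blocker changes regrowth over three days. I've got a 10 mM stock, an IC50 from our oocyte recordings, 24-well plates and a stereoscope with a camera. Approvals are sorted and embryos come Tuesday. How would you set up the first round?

Make Tuesday's round a range finder, since oocyte potency poorly predicts larval uptake. Try 1, 10 and 100 times your IC50 in buffered E3, capped at 50 µM, with 0.5% DMSO throughout. Include vehicle controls, plus uncut larvae at each dose to reveal stunted growth.

At 2 dpf, dechorionate, anesthetize in 0.016% buffered tricaine, and cut just beyond the notochord with a fresh scalpel, practicing on spares first. Rinse and plate twelve per group, one per well in 1 mL, at 28.5°C. Refresh solutions daily.

Photograph after cutting and at 5 dpf, then measure regrown area blind. Check heartbeat, swimming and edema daily, as potassium blockers can impair the heart. Repeat around the highest healthy dose, or, if nothing happens, check uptake before calling it negative.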